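**Study guide: choosing a stopping count**

A neuroscientist naturally assumes that stimulated neurons will stain for c-fos. In mouse hunger neurons, however, an engineered Gs-coupled receptor drives feeding without detectably raising that marker, for unknown reasons. Group sizes based on the usual c-fos response would be badly optimistic.

A microbiologist may equally expect a duplicated gene to bring along the fluorescent marker next door. But selection rewards only the useful gene, and duplications that stop short of the marker escape the tally.

Both expect a companion event that isn't guaranteed.

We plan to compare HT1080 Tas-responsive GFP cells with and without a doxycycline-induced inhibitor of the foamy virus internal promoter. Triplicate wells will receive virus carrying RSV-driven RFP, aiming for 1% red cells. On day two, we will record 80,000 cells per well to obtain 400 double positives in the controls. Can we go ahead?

The parts match as follows.

- **The real event** is signalling, duplication or infection.
- **The visible sign** is c-fos, extra fluorescence or GFP.
- **The added condition** is inducing another gene, including the marker or starting Tas expression.

Silent or defective genomes can produce RFP without meeting that condition, so double positives will fall short.

The plan assumes 50% overlap, whereas even uninhibited cells give about 10%, or 80 events. Pilot each condition's red fraction, f, and green share, p, and record 400/(f × p) cells. That means 400,000 for controls and four million if the share drops to 1%, or more if red cells also decline.

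Report both red titer and share. With this marker, inhibition appears chiefly in the share. Tas-linked RFP leaves out the inactive majority, so its titer falls while its share remains high.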